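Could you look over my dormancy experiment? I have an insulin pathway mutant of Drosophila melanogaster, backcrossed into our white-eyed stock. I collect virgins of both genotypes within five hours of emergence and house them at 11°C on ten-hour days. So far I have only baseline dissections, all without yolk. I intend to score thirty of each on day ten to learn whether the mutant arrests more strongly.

Day ten probably falls before arrest has taken hold. Around half of normal females can carry yolk during the first fortnight. Incidence then drops to a low near three weeks and climbs back to about half by six to nine weeks while they are still cold. Your mutant could differ mainly in how long it stays arrested, which an early sample would miss.

1. Set up both genotypes for weeks 0, 1, 2, 3, 4, 6 and 9, with at least four independent vials of ten per genotype per date.
2. Call a female positive if any chamber has reached stage 8. Note her most advanced stage and any degeneration.
3. Find each genotype's minimum, then compare the mutant with its white-eyed background across all dates. A lower minimum suggests deeper arrest, while a delayed rebound suggests better maintenance.
4. Rewarm spare females at week three, expecting some mature eggs within a week.

The dates are provisional until you have your own curves. Some white-eyed stocks retain substantial yolk even at three weeks.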